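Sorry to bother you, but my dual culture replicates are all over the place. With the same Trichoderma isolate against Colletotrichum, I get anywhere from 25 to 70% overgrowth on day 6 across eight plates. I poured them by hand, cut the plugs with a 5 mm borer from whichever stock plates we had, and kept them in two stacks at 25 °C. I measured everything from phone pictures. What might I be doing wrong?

My best bet is the stock plates, since plugs of different ages start growing at different speeds. In order, I'd fix these:

1. Cut plugs from the growing margin of fresh cultures, about three days old for Trichoderma and seven for Colletotrichum. Place them face down, 6 cm apart, using a template.
2. Pipette 20 ml of agar per plate and dry off condensation, which spreads spores.
3. Photograph from a fixed height with a ruler, and mark the Colletotrichum edge at first contact, before it gets hidden.
4. Incubate in one layer, shuffling positions daily.

Before repeating, remeasure your photos blind. Different scores implicate the measurement, while a trend with stock plate or stack position points there instead. If scatter persists, score radial inhibition against Colletotrichum-only controls.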